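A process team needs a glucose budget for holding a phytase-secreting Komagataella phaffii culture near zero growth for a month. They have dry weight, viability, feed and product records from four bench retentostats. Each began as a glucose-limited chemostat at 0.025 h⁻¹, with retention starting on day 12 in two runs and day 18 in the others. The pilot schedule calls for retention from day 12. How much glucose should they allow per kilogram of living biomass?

These records arise as retained cells divide their glucose among growth, maintenance and product:

qS = μ/YXS + mS + qP/YPS.

Here qS and qP are uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum yields. Nearly all glucose is consumed, so qS = D × CS/Xv, with perfusion rate D, feed concentration CS and viable biomass Xv. Dead cells stay behind too, so without lysis, μ is the slope of total biomass divided by Xv. This lets us fit mS for each run.

As growth vanishes, the budget becomes (mS + qP/YPS) × viable mass × hours.

Averaging all four fits would treat mS as a strain constant. However, it can depend on time in the preceding chemostat, even after steady state. About a week extra can nearly double it, which would inflate this pooled maintenance allowance by up to half.

Budget from the day-12 runs, report the others separately, and cap the pilot's chemostat phase to match. Evidence for the effect's size is thin, so check it against the replicates at each duration.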